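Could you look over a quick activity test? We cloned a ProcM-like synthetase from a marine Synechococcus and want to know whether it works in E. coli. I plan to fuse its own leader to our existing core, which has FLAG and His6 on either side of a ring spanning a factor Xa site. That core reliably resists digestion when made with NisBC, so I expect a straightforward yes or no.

Build a second core with HA in place of FLAG before judging your enzyme. The synthetase has to accept the tags as part of its substrate. Strongly acidic FLAG can block ring formation with ProcM despite a matching leader, while the more neutral HA can restore it. Whether your homolog shares that sensitivity is unknown, and success with NisBC cannot tell you.

Express both cores with and without the synthetase, and compare 100 times digested signal divided by mock-digested signal. A negative from FLAG alone would not establish inactivity.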